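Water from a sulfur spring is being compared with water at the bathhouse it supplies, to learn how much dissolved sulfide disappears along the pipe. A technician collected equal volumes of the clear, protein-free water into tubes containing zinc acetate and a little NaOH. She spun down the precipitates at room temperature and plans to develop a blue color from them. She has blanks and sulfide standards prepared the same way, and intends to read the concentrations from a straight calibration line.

Begin with where the sulfide comes from. When sulfur is bound in protein, the signal depends on a release step. That step calls for prolonged heating with alkali, SDS and zinc, and without ascorbate, which sharply depresses the yield in hot NaOH. This water holds no protein, and the sulfide of interest is already dissolved. No release term enters the calculation, so the ordinary calibration applies.

1. A volume V of water at concentration c contains n = cV of sulfide.
2. Zinc precipitates that sulfide. If a fraction p survives collection, the pellet holds pn.
3. Suspend the pellet in 200 µL water, add 50 µL of reagent (70 mM N,N-dimethyl-p-phenylenediamine and 40 mM ferric chloride in 4 M HCl), cap at once and wait 30 minutes. A fraction q becomes methylene blue, giving qpn of dye in a final volume v.
4. Read at 663 nm. By the Beer–Lambert law, A = A₀ + εlqpn/v, where A₀ is the blank, ε the molar absorptivity and l the path length.
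5. Identical handling gives samples and standards the same constants, so combine them as b = εlqp/v. Then A = A₀ + bn, and b is the slope of absorbance against nanomoles in the standards.
6. Rearranging gives c = (A − A₀)/(bV). With V in milliliters, c is in nmol/mL, which equals µmol/L.
7. The fraction lost along the pipe is 1 − c(bathhouse)/c(spring).

The derivation assumes that b is constant, so readings must lie within the straight portion of the calibration. If one lies above it, repeat with less water. A known sulfide addition will show whether the spring's minerals alter recovery. With those routine checks, the technician can develop her pellets and calculate exactly as she intended.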